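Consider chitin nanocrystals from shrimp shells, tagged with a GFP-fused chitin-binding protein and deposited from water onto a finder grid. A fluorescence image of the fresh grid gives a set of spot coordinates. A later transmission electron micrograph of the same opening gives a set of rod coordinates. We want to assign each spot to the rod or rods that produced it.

Rod i fluoresces at xᵢ while wet, moves by dᵢ during drying, and appears in the micrograph at yᵢ = T(xᵢ + dᵢ). Landmarks determine the shared transformation T, but cannot recover each independent dᵢ. Drying first dims GFP, so we must instead make dᵢ small physically.

Mix the suspension with an equal mass of 2% gelatin, warm at 45 °C for 15 minutes, cool, deposit and blot. Record fluorescence promptly, then dry without rinsing. In 1% gelatin, cellulose stays dispersed, bright and visible to electrons, with yᵢ ≈ T(xᵢ). Chitin needs validation, so confirm that neighboring patterns persist.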